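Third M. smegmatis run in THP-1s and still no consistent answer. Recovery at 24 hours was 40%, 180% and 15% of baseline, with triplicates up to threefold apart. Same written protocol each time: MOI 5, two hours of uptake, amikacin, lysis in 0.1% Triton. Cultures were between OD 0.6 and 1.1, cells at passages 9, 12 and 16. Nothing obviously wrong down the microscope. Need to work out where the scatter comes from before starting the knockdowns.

My best bet is clumping, which would explain threefold scatter within a run by distorting both the dose and the colony counts. Grow in 7H9 with 0.05% Tween 80 to a fixed OD, around 0.6 to 0.8. Wash, spin out aggregates at about 100 g for three minutes, and pass through a 5 µm filter, measuring OD afterwards. At harvest, lyse for a timed ten minutes, pipette thoroughly and dilute in PBS with Tween.

Next is variable THP-1 differentiation or loss during washing. Use a narrow passage window, fixed PMA exposure and at least a day's rest, and count nuclei in parallel wells at both times.

Amikacin could also shift whole runs. Macrophages take it up by pinocytosis, so even a low dose left on overnight may lower intracellular counts, while too little allows extracellular growth. Time the kill precisely and wash thoroughly. The effect on bacteria in phagosomes is uncertain, so compare wells with and without maintenance drug, and go drug-free if supernatant counts stay small relative to the lysate. Otherwise, use the lowest maintenance dose that keeps the medium clear of viable bacteria. Either way, wash before lysis.

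To separate these, infect one batch of cells with your usual and filtered inocula, six wells each per time point. Plate both inocula, the supernatants and two independent dilution series per lysate. Tighter counts after filtering implicate the inoculum, disagreement within a lysate points to dispersal or pipetting, and uneven nuclear counts point to the cells. If scatter persists, try a luminescent reporter. I'd start knockdowns once three runs agree within about twofold.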